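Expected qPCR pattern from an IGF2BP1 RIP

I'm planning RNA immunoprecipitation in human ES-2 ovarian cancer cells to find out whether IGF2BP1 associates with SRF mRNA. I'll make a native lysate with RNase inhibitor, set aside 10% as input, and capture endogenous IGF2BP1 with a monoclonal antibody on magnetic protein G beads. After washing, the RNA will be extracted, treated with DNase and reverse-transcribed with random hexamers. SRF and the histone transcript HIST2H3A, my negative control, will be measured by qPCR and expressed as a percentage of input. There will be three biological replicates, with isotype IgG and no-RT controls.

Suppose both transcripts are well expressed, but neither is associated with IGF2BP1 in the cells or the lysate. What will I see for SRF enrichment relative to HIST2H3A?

With no association in either the cells or the lysate, whatever you recover of these transcripts will be background carried on the beads, antibody and tube. Expressing each as a percentage of its own input corrects for their different abundances and largely cancels differences in reverse transcription and amplification. Random hexamers also mean that the histone transcript's lack of a poly(A) tail won't penalise it.

The main thing that could separate them is unequal stickiness. SRF mRNA is several kilobases long, whereas the histone message is only about half a kilobase, so SRF may be retained somewhat more readily. That could move the raw ratio away from one, especially when both signals are near the detection limit. However, the same bias should appear with isotype IgG. To mimic binding, it would have to be substantially stronger on the IGF2BP1 beads, and nothing here gives a reason to expect that after proper washing.

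Genomic DNA is the other candidate, because HIST2H3A is intronless and its primers can't distinguish DNA from cDNA. It would have to supply a sizeable share of the signal to distort the comparison, which is unlikely after DNase treatment and would be visible in your no-RT wells.

You should therefore see no meaningful enrichment of SRF over HIST2H3A. Both should give low recoveries, roughly a small fraction of a percent of input, and each should sit close to its own IgG value. The SRF to HIST2H3A ratio should be around one, with any modest skew shared by the IgG pull-down. Remember to adjust the input Ct for the 10% aliquot, by about 3.3 cycles, and if the pull-down wells barely amplify, report both transcripts as background instead of calculating a ratio.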